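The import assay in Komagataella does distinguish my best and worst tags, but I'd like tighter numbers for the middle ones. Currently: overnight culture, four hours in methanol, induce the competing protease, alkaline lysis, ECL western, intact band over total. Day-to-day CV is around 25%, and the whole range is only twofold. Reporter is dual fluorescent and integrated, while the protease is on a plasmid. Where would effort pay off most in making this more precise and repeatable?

I would switch to imaging first. Peroxisomes import folded complexes, so protease can probably ride in on the reporter and keep cutting, compressing your blot's range however quickly you lyse. The fluorophore that cleavage separates from the tag stays inside if cut there, so its location records which happened first. Protease entry is unproven, so check whether imaging separates your best and worst tags more widely.

Image live cells by confocal with fixed, nonsaturating settings, locating peroxisomes with the tag-bearing fluorophore. For the other fluorophore, subtract background and divide mean peroxisomal by mean cytosolic brightness to get B. The imported fraction is approximately Bv/(Bv + 1 − v), where v is the peroxisomal share of cell volume. Measure v yourself, since methanol enlarges peroxisomes.

Next, integrate the protease. Plasmid copy number and loss vary, and cells without protease leave the reporter intact whatever its tag. Make one verified single-copy protease strain, then put each reporter into the same locus in that parent.

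Then standardise the cultures by shifting to methanol from mid-log phase at a fixed OD, with identical flasks and timing. Include your best and worst tags in every run and scale the others between them. Four independent days bring even a 25% CV down to about a 12% standard error.

Titrate protease induction until a middle tag is about half imported. Reporter imported before induction never faces the race, so inducing earlier may widen the range. Signal should be punctate without protease, and diffuse and almost fully cut without a targeting signal.

Keep blots to confirm protease activity. For better linearity than ECL, use near-infrared secondaries or in-gel fluorescence (unboiled samples, cold bead lysis with a suitable inhibitor). Running one lysate on three blots shows how much noise comes from detection.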